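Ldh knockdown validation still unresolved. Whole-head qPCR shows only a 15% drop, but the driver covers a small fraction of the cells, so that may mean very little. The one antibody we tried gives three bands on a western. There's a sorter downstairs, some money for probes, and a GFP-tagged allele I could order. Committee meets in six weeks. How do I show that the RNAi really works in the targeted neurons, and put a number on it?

I'd sort the targeted neurons and run qPCR on them, since that gives the most direct number within six weeks. Your 15% whole-head drop says little either way.

1. This week, cross the driver with a fluorescent reporter to the RNAi and a matched control RNAi, book the sorter and order Ldh HCR probes as a backup.
2. While the flies develop, practise dissociation and check primer efficiency, choosing an amplicon outside the hairpin sequence.
3. In weeks three and four, sort a few thousand live cells per sample straight into lysis buffer, with four independent replicates per genotype and reporter-negative cells alongside.
4. In week five, normalise to two reference genes and report percentage knockdown with a confidence interval. Include no-RT controls and check repo, because contaminating glial Ldh could hide the knockdown.

If the pilot yields too few cells, or control Ldh is barely detectable, switch to HCR and measure signal within reporter-labelled somata, blind, in eight to ten brains per genotype, using neighbouring cells as an internal control.

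The GFP allele would give protein evidence, but only if it is a true fusion retaining the RNAi target, and shipping plus crosses probably puts it after the meeting. Drop the antibody and tell the committee that your number measures transcript.

For functional evidence later, the lactate sensor Laconic can be read in brains fixed in ice-cold 4% paraformaldehyde for 30 to 45 minutes. In mushroom body γ lobes, knockdown should raise YFP/CFP, meaning less lactate, but other neurons may differ. Check that 40 mM lactate before fixation lowers the ratio.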